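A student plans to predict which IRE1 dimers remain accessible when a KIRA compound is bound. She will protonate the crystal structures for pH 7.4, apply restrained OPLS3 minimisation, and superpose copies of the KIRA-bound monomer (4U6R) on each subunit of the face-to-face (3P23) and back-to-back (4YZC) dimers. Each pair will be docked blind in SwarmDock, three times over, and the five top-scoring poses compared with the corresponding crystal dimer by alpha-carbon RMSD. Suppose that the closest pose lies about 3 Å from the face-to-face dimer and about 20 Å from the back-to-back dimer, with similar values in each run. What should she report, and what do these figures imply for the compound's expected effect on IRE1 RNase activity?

I start with what the two dimers do. The face-to-face arrangement supports trans-autophosphorylation, whereas the back-to-back arrangement brings the RNase domains together to form the active nuclease. For a protein this large, 3 Å means essentially the same arrangement has been recovered, while 20 Å means a different one.

My main concern is that SwarmDock could simply have missed a viable back-to-back dimer. Agreement across three runs makes unlucky sampling unlikely, and recovering the face-to-face dimer shows that the prepared monomer can be docked sensibly. Neither excludes a scoring bias against the other interface, and docking programs do often leave a real complex out of their top five. That limits how much I can claim from the miss alone. To reverse the functional prediction, though, the KIRA-bound conformation would have to form a competent back-to-back dimer. I think that unlikely, because these compounds stabilise an inactive kinase conformation with a displaced αC helix, which disfavours that very interface. Redocking the separated 4YZC subunits would show how much independent weight the miss deserves.

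I also ask whether the surviving face-to-face dimer could rescue activity by allowing phosphorylation. That would require a working kinase, but the KIRA occupies the ATP site. The face-to-face arrangement also leaves the RNase domains apart, so it offers no route to cleavage by itself.

She should report that the KIRA-bound monomer reproducibly recovers a near-native face-to-face dimer, at about 3 Å, but no back-to-back dimer among the top five poses, the closest being about 20 Å away. The likeliest reading is that face-to-face association remains accessible while the RNase-active dimer is disfavoured, so the compound is expected to inhibit RNase activity, including XBP1 splicing. This is a qualitative prediction, and the RMSDs do not measure the extent of inhibition.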